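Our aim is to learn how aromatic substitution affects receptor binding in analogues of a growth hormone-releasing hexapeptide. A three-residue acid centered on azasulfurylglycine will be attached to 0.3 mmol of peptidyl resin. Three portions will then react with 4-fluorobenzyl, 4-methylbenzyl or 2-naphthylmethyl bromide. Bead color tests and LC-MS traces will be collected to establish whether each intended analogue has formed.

The primary endpoint will be intact fragment incorporation by LC-MS. Direct coupling can predominantly attach the N-terminal residue without the other two, an outcome that bead color cannot reveal.

To prevent this, only fragment bearing Fmoc on its sulfonyl-bound hydrazide nitrogen will be activated. The N-terminal Alloc tert-butyl ester will react with Fmoc-OSu and sodium carbonate (1.2 and 1.4 equivalents) in aqueous dioxane, spending 1 hour at 0 °C and 18 at ambient temperature. Purification and 1.5 hours in 1:1 TFA/dichloromethane will supply the acid for an 18-hour DIC/HOBt coupling in DMF (1.25 equivalents of each component).

Following acetic anhydride capping and Fmoc removal with piperidine, we will cleave a sample. A mass deficit of 94 Da plus the fragment's C-terminal residue will be scored as deletion. Its share must be measured because precedent is limited to one peptide family.

Confirmed resin will undergo 18 hours of alkylation in DMF with bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each). We will report unalkylated, monoalkylated and dialkylated peak areas separately.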